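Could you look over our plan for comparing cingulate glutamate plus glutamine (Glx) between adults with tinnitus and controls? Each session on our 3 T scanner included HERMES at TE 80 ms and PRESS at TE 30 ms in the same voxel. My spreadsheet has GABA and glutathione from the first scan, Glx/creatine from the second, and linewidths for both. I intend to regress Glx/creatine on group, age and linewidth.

Your regression is appropriate, and you can go ahead.

Extra caution is needed when adult Glx is fitted from HERMES itself. There, the sum spectrum tends to give more between-person variation than the GABA difference spectrum and can be sensitive to linewidth. Neither reliably ranks people like short-TE PRESS, even after rescaling. Reports differ between labs, so anyone using those estimates should check them against paired scans. Your Glx comes from PRESS at TE 30 ms, which is already the measure I would choose.

1. Apply your usual quality criteria while blinded, inspecting fits, residuals and lipid contamination.
2. Check whether the groups differ in PRESS linewidth or signal-to-noise ratio.
3. Fit your proposed model, taking the linewidth covariate from the PRESS scan. With one scanner, you need no scanner term.
4. Report the adjusted group difference with its confidence interval, and describe it as a ratio to creatine.

Glx can remain your primary outcome, with no conversion factor or agreement analysis. Use HERMES for GABA and glutathione as planned.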